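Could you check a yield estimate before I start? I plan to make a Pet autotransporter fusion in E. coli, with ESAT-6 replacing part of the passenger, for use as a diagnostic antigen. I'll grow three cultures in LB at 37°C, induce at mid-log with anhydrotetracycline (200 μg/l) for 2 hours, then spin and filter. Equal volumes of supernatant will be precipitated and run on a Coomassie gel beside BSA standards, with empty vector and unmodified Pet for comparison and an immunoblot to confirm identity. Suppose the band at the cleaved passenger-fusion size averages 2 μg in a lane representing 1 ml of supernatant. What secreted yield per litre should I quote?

The conversion is straightforward: 2 μg from 1 ml of supernatant is 2 μg/ml, or 2 mg/l. What needs considering is whether that band represents secreted protein.

Overexpressing an outer-membrane protein can cause leakage or lysis, and filtration would not remove soluble proteins already spilled. However, the band being measured is the cleaved passenger fusion. Pet cleavage occurs within the assembled barrel after the passenger has crossed the outer membrane, so protein spilled from the cytoplasm or periplasm would mainly be the larger, unprocessed form, about 30 kDa heavier. For lysis to explain much of the band, cells would need to hold a large pool of processed passenger and break in substantial numbers. That would also fill the lane with host proteins, readily visible against the empty-vector control. With a two-hour induction at an ordinary anhydrotetracycline dose, and the immunoblot confirming identity, lysis is unlikely to change the estimate materially.

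Quantification adds more ordinary uncertainty. Precipitation can lose some protein, and Coomassie binding differs between BSA and the fusion. These could plausibly shift the value by tens of percent, as a rough estimate, but not by an order of magnitude. A 2 μg band is comfortably measurable provided the standards bracket it.

Quote approximately 2 mg of secreted passenger–ESAT-6 fusion per litre of culture supernatant after two hours of induction, estimated by Coomassie staining against BSA and before purification. That figure is the mass of the whole released fusion. If an ESAT-6 equivalent is needed, multiply it by ESAT-6's mass, about 10 kDa, divided by the mass of the released fusion.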